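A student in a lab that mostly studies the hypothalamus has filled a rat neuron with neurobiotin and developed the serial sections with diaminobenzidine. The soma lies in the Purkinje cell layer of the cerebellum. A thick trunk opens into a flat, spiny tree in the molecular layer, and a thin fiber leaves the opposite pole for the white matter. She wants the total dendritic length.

**1. The usual approach is to find the axon and measure everything else as dendrite. What is its flaw?**

It assumes that there is only one axon. Vasopressin magnocellular neurons of the paraventricular nucleus can send several axon-like processes from the soma and proximal dendrites. Stopping at the first would add the others to the dendritic total, so each process of such a cell must be followed to its end before it is named.

**2. Does that flaw affect this student's cell?**

No. Its position and shape identify a Purkinje cell, which has one axon and an unmistakable dendritic tree. Any recurrent collaterals branch from that axon and are excluded along with it. The limited observations on vasopressin cells give no reason to expect additional origins here.

**3. How should she obtain the length?**

She should proceed as usual, marking the thin fiber and its branches as axon. She then traces the spiny tree, joins cut ends between sections and sums the segment lengths, stating any shrinkage correction.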